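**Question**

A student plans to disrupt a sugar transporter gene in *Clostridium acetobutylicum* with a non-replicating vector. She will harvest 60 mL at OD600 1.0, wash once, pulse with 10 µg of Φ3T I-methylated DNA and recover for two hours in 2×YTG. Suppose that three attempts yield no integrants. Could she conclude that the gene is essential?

**Model answer**

The argument depends on the absence of a rare event, in cells collected well into growth. Older cells may accept DNA poorly, and when little DNA enters, a rare outcome can be missed even though it is perfectly viable. Here the rare event is recombination after uptake. Even good cells give only about 10–20 integrants, so a much poorer batch would probably give none for any gene. She cannot conclude that this one is essential.

She should repeat with early exponential cells, harvested at OD600 0.2–0.25, growing about 320 mL to make up the numbers. She should wash twice in ice-cold anaerobic sucrose-phosphate buffer, resuspend in 1.6 mL, add DMSO to 10% and allow at least four hours of recovery after the pulse. Together these changes can lift efficiency from thousands to millions per microgram, although the mechanism is untested and other laboratories' results are mixed. She must therefore measure each batch with a methylated replicating plasmid. If efficiency stays near 10³ per microgram, she should check harvest density and methylation before interpreting any empty plate.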